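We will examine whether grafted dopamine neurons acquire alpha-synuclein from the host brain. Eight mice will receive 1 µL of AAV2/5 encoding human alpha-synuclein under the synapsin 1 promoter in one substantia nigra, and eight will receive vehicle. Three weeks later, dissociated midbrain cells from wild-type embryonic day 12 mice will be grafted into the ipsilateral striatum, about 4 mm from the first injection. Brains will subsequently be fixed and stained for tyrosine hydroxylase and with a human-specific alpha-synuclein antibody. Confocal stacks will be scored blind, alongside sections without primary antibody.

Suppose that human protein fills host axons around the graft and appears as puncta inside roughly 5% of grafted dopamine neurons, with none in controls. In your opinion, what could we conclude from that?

AAV2/5 transduces neurons around the nigral injection, and they make human alpha-synuclein and transport it along their axons into the striatum. The vector does not replicate. The grafted cells come from wild-type mice and have no human gene, so a human-specific antibody distinguishes protein of host origin from their own alpha-synuclein. Tyrosine hydroxylase identifies the grafted dopamine neurons because their cell bodies lie in a graft, in a region otherwise largely lacking such cells.

The inference would fail if leftover vector transduced the graft, allowing it to make the human protein itself. That would require infectious particles to be available 4 mm from a 1 µL injection three weeks later, by which time free vector should largely have been taken up or cleared. Expression from the synapsin promoter would also tend to fill the cell body and processes, as it fills the host axons, whereas the graft shows discrete puncta. Direct transduction is therefore an unlikely explanation. Confocal stacks allow puncta within a cell body to be separated from axons passing over it, and the negative controls argue against cross-reactivity and autofluorescence.

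I would conclude that grafted dopamine neurons acquire alpha-synuclein from the host brain, most plausibly from the surrounding nigrostriatal axons. Roughly 5% contained detectable transferred protein at the time of fixation. This demonstrates transfer in vivo under host overexpression, while whether that protein seeds aggregation or harms the graft is a separate question.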